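How would you know if your selection rule was throwing away what you wanted?

Malaria researchers seeking the protein that sticks infected red cells to uninfected ones may insist that its gene be silent in non-sticky parasites. Yet those parasites can transcribe the right gene weakly. The rule then favours a bystander, possibly displayed alongside the real adhesive protein.

Chemists identify metabolites from families of related ions. On some mass spectrometers, a default software threshold keeps the main ion but erases its faint relatives, leaving too little to deduce the molecule's mass. In both fields, real cases fail for lacking one expected property.

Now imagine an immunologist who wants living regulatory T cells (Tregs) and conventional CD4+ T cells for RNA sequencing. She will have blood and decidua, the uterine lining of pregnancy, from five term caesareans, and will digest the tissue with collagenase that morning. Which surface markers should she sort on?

The tempting rule, borrowed from blood, demands high CD25 and low CD127. But some decidual Tregs carry CD127, and would vanish like the faint ions or the weakly shared gene. The survivors would make Tregs look more typical than they are.

The alternative comes from knowledge of this tissue: select Tregs as CD25-high CD26-low, and reserve CD25/CD127 sorting for the blood. She should accept CD25-low/intermediate cells as conventional even when rich in PD-1. Such cells, lacking the Treg protein FOXP3, have been called regulatory but are probably ordinary effectors.

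Not every laboratory finds the same. Before committing, she should fix spare cells from several donors, identify Tregs by internal staining for FOXP3 and Helios, and measure both how pure each selection is and how many Tregs it misses.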